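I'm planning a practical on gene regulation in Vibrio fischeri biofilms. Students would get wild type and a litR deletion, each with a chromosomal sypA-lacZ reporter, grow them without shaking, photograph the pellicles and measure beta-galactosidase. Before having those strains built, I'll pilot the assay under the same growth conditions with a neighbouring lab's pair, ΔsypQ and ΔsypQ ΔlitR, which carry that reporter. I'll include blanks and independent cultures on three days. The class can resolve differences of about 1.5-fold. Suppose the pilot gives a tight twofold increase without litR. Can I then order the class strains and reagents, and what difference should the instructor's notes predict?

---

Blanks and cultures on three days should deal with background and daily variation, so a tight twofold increase would be believable for the pilot strains. Both carry the same reporter and the same sypQ deletion, which makes their comparison fair. The issue is whether it transfers to the class strains.

SypQ is a glycosyltransferase needed to make the Syp polysaccharide, so the pilot pair should lack cohesive Syp pellicles. The class pair can make that matrix, and the litR mutant is expected to make more. Identical tubes and medium therefore need not give the cells identical surroundings. Oxygen takes hours to diffuse through several millimetres of still liquid, while densely packed bacteria can exhaust it within roughly a tenth of a millimetre. A pellicle puts some cells at the air surface and starves those beneath, changing growth and accumulation of the stable enzyme. It also changes which cells reach the pipette, and its clumps distort the optical density used for normalization.

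These effects might be tolerable with a tenfold signal, but twofold becomes unresolvable once the ratio falls by a quarter. If only half the sampled cells kept the twofold response and the rest matched wild type, the result would already be 1.5-fold. A modest normalization error could consume the same margin, and pilot replication cannot reveal either problem.

The pilot alone therefore does not justify the full order. There is a substantial risk that the class difference will be too small to see, although its size and even its direction are uncertain. Build just the two sypQ-positive reporter strains and run the student protocol on them before buying class reagents, harvesting whole cultures and normalizing to total protein. Until then, the notes should predict a probably stronger pellicle without litR, give no expected fold change, and describe twofold as applying only to the ΔsypQ background.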